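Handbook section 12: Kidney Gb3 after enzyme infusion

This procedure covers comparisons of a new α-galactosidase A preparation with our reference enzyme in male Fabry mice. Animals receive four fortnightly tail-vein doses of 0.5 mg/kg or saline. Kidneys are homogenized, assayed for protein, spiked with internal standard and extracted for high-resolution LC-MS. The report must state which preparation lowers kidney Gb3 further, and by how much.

1. Record Gb3 carrying zero, one and two extra ceramide hydroxyls, covering saturated and unsaturated C16–C26 chains. These classes respond differently to enzyme.
2. Extract protonated ions at 2 ppm from m/z 750–1600 scans. Each hydroxyl adds 15.9949 Da, a shift that potassium adducts can mimic in sodium-based methods.
3. Fix species and classes using saline and treated pools, so that outcomes cannot influence assignments.
4. Sum each class per mouse after internal standard and protein normalization, which makes animals comparable.
5. **Rank preparations on the non-hydroxylated sum**, giving the geometric mean ratio and confidence interval. Hydroxylated Gb3 scarcely responds, so even an effective enzyme may leave about half the total, pushing ratios of totals toward one.
6. List percent remaining (100 × treated/saline) for every class and the total, because resistant lipid remains stored substrate.
7. Verify that hydroxylated classes match saline, and regroup by chain length and unsaturation. The supporting evidence is thin, and improved discrimination remains undemonstrated.
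8. Include wild-type kidney to define baseline. If both enzymes take the responsive class there, repeat at a lower dose.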